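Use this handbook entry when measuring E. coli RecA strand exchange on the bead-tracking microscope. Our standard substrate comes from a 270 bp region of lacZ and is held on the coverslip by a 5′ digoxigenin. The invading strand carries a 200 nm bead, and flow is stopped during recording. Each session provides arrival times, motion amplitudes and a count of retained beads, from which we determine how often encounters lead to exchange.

1. Leave 35 nucleotides unpaired at both target ends by centering a 200-nucleotide outgoing strand on the 270-nucleotide anchor, which fully complements the invader. This matters most, because it makes roughly 10–20% of encounters stable. A plain PCR duplex gives almost none at pH 7.5 and about 5% at pH 6.5.
2. Make each strand by separate PCR and lambda exonuclease digestion. Phosphorylate the unwanted strand's primer at its 5′ end, because the enzyme prefers that substrate.
3. Gel-purify before and after annealing the target, since uncovered anchors can capture beads directly.
4. Preincubate the 5′-bead-linked invader with 2 µM RecA, 2 mM ATP and ATP regeneration at pH 7.5, so that filaments arrive assembled.
5. Record for 15 minutes, wash, and divide retained beads by encounters over 200 ms. Briefer visits may be simple diffusion.
6. Compare amplitudes with a full-duplex standard, because about a third of stable tethers will not qualify as products.
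7. Omit RecA in one chamber to check that background is near 1%. Repeat this for every new design, since tail length has not been optimized.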